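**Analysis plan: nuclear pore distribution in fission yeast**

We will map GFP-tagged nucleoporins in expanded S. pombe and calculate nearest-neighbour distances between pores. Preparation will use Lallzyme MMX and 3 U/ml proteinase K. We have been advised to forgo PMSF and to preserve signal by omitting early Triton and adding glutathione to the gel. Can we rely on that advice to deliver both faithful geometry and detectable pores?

**Geometry.** The advice on PMSF is firm. Including it during Lallzyme treatment at this proteinase K dose yields unexpanded, distorted and two- to threefold expanded cells, which would invalidate pore distances. With uninhibited Lallzyme and properly tuned digestions, cells expand uniformly about fivefold.

**Signal.** The size of the benefit for our nucleoporins is less predictable. Minimal proteinase K, no early detergent and glutathione together roughly double retention for one mScarlet-I fusion, with glutathione contributing a modest and variable share. GFP remains visible, but we will measure retention for each fusion.

**Calibration.** One fixed batch will receive Lallzyme for two hours at 30°C, at a dose established for the lot, with or without prior Triton. Gels will be digested for 30 minutes at 37°C with 0.2% Triton and either 3 U/ml proteinase K, assayed on casein, or a higher dose. We will then assess 0.05% fresh glutathione during gelation. Any change in wall digestion will trigger retitration.

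**Selection.** We will calculate pore distances from the brightest PMSF-free condition in which cells and nuclei expand uniformly.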